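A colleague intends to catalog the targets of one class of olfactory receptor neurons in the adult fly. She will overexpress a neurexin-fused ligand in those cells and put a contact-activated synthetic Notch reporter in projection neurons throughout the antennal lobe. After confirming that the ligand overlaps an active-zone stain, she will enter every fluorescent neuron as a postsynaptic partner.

That catalog could include neurons that receive no synapse from her donors. Overexpressed neurexin fusions reach active zones yet can label projection neurons of other glomeruli, probably through extrasynaptic ligand. Synaptobrevin and syndecan fusions confine uniglomerular labeling to donor glomeruli, although they miss some partners.

Since outcomes vary among laboratories, she should test those two first, with her construct alongside. For each, she should count labeled uniglomerular neurons inside and outside the donor glomerulus in 10–20 lobes, including driverless controls. She should keep a ligand only if it labels expected partners and leaves outsiders at background.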